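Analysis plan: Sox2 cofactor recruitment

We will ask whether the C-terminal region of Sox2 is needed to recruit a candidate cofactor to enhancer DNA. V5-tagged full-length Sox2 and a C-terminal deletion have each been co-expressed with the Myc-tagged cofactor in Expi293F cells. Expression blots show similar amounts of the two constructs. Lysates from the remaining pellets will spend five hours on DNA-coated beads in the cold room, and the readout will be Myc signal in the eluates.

A quick reading would call the C-terminus essential whenever the deletion recovers less cofactor, although the deletion might simply have degraded during binding. Standard cocktails barely restrain the proteasome, and inputs taken beforehand miss the loss.

1. All lysates, controls and binding buffers will contain fresh MG-132 at 20 µg/mL in addition to the usual inhibitors.
2. Because this dose rests on limited experience with Oct4, a pilot with and without the drug will decide whether Sox2 needs it. We will blot entire reactions, including beads, and define survival as ending signal divided by starting signal.
3. Binding will be interpreted only when survival is close to one for both baits and the cofactor. Failing that, we will shorten binding or revise the inhibitors, since normalization cannot rescue a vanished bait.
4. Both constructs will receive the same DNA, with a site arrangement confirmed to support recruitment.
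5. At comparable bait recovery, we will report bound/input cofactor minus bound/input for the cofactor-only control. If inputs differ widely, we will add equal amounts of separately expressed cofactor.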